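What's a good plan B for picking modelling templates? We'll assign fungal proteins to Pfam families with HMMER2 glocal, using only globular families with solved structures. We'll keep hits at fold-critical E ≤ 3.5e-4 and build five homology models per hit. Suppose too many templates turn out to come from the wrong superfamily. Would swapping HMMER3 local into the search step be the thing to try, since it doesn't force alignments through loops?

Best answer. The standard worry is that some families have no structural core to rescore, but your restriction to solved globular families covers that.

The swap would change the tool that nominates candidates while keeping the rule that accepts them. A threshold's strictness depends on the wrong answers presented to it. Replace the upstream selection and scoring, and the same number can become lenient.

You might expect HMMER2's false hits to benefit most from rescoring, since they shed their loop penalties. Yet it is HMMER3's that look more significant, probably partly because only high-scoring fragments get reported. Your cutoff passes roughly a tenth of HMMER2's reported wrong-superfamily hits, whereas the nearby value of 1e-3 passes about half of HMMER3's. HMMER3 tends to report fewer negatives overall, but you could squander that advantage and go on modelling the wrong folds.

So make recalibration your plan B, and if you try HMMER3, give it its own cutoff, roughly 100 to 1,000 times stricter. Search SCOP sequences against your library with each program, marking a hit as negative if its model is not among those for that superfamily. Find the cutoffs that pass your chosen fraction of reported negatives. Merely matching your present stringency should take about 1e-6 in HMMER3. Reaching 1% should take about 1e-6 in HMMER2 and 1e-9 in HMMER3. These estimates may shift with your restricted library, so use your measured values, and choose between the programs by their true and false hit counts on held-out superfamilies.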